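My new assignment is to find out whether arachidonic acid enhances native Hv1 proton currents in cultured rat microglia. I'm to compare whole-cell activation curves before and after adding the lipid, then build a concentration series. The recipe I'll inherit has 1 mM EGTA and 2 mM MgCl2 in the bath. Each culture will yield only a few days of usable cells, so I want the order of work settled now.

If I go straight to the series and see nothing, I won't know how to read it. For human Hv1 expressed in HEK293T cells, a bath with this much EGTA lowers the activation midpoint by about 40 mV and masks activation by albumin. That doesn't establish masking for a lipid in rat microglia, but if it carries over, I could spend every culture on a false negative.

The first few cells therefore go to four conditions: chelator-free bath, lipid alone, 1 mM EGTA alone, and lipid with EGTA. I'll keep pH, solvent and free magnesium equal, allowing for the magnesium that EGTA binds. For each condition I'll calculate G = I/(V − Vrev), using the measured reversal potential, and take the midpoint from a Boltzmann fit.

A response that persists in EGTA lets me keep the inherited recipe, with EGTA alone as my reference. If the lipid acts only in the chelator-free bath, I'll run the series there and follow it with tests for metal removal and for binding to the channel.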